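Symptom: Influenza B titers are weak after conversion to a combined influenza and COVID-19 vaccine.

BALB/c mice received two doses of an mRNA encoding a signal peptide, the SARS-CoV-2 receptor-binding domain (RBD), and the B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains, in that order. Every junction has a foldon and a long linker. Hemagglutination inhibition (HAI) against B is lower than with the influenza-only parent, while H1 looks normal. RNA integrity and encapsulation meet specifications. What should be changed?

Likely cause: The RBD sits upstream of B HA. A domain in that position can depress B titers despite flanking foldons and generous spacing. A normal H1 response does not clear the design, because H1 can be spared.

Fix: Rebuild as signal peptide, B, H3, H1, RBD. Expect RBD-binding IgG to be broadly similar after the move. Keep the foldons, since repetition alone is no reason to delete them. Settle the order before spending time on linker length or a membrane anchor, neither of which is likely to matter as much.

Verification: Confirm secretion of the complete chain, then immunize with the rebuilt and parent constructs side by side. Run HAI for all three strains, because H3 may have dropped along with B. Subtract the parent's mean log2 titer from the rebuild's to get d, and report the geometric mean ratio, 2^d, with its confidence interval. Support for this fix is limited to one B strain in mice, so the size of any recovery must be measured.

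If titers stay low: Supply the RBD on a second mRNA, mixed with the parent at equal mass.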